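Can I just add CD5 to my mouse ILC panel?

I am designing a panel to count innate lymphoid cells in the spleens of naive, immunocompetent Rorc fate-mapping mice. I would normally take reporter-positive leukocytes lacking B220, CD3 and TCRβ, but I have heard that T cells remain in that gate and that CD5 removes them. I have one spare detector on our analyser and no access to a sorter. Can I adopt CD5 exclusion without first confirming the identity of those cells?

Yes. In spleens from unchallenged mice of this kind, CD5-positive T cells get past CD3 and TCRβ exclusion and can fill roughly three quarters of the gate. They are mainly αβ T cells, and removing them leaves little T cell receptor transcript in the remaining population. You do not need a validation sort.

T cells share the fate label and are so much more numerous than ILCs that a slight leak is enough. The escapees might have lowered their surface receptor after activation, or might simply be missed through dim staining or gate placement, in which case your panel would affect how many you see.

Use the spare detector for CD5 alone. Draw your normal live, single-cell gate, then set the CD5 cutoff with a fluorescence-minus-one tube and the T cells in the same spleen. Measure the positive fraction, f, for each mouse. Treating those events as contaminants and the rest as ILCs, the corrected frequency is the apparent frequency × (1 − f). Make that the number you report from your first experiment onward.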